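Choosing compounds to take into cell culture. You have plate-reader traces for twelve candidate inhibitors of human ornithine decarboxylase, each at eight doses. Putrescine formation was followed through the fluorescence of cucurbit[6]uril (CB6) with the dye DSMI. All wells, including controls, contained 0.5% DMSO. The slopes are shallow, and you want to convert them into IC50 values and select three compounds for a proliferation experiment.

These traces arise because DSMI glows when bound to CB6 and dims when putrescine displaces it. DMSO displaces it too, halving the signal near 0.056%. At 0.5%, expect about a tenth to remain. Active and inhibited reactions then look alike, and normalising to vehicle cannot rescue the ranking.

**Confirm the cause.** Titrate DMSO against the reporter, with and without saturating putrescine, and against dye alone. Competition shrinks the putrescine response while sparing free dye. The working ceiling of 0.005% rests on limited evidence, so let this titration set yours.

**Repeat the measurements.** Use aqueous stocks, or run reactions without reporter, dilute timed aliquots at least 100-fold into CB6/DSMI and read promptly. Check that diluted product is detectable using standards with matched ornithine and solvent. Adding substrate to gain signal makes competitive inhibitors look weaker.

**Check before ranking.** Enzyme-free vehicle wells should nearly match solvent-free wells in brightness and response to putrescine. Each compound should also leave the reporter bright without enzyme. Then fit the IC50 values and choose your three.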